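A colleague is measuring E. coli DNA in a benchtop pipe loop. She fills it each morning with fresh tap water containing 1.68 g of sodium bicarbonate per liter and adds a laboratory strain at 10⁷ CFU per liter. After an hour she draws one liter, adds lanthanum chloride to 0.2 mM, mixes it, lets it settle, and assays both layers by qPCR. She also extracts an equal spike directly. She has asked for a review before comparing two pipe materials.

Confirm what is in the water when the lanthanum goes in, because that largely decides whether the cells come down. In plain, non-autoclaved tap water, lanthanum can fail to enrich bacteria, probably for lack of alkalinity, and the usual correction is 20 mM sodium bicarbonate. Her loop water is made with 1.68 g per liter, which is already 20 mM. The concern does not apply, and she needs no further bicarbonate, autoclaving or pH adjustment.

She can continue with her routine:

1. Draw one liter from the loop at the same elapsed time in every run.
2. Add 2 mL of 100 mM lanthanum chloride.
3. Keep the sample mixing for 20 minutes, followed by 60 minutes at rest.
4. Remove the top nine tenths without disturbing the sediment, and set aside a portion.
5. Mix the remaining tenth until uniform, and record both volumes.
6. Extract DNA from each layer and quantify it by qPCR.

The ordinary calculation is appropriate. Concentration times volume gives the copies in each layer, and the lower layer's copies divided by the sum give the fraction captured. More than 60% is a sensible target, compared with the 10% expected from volume alone. Her inoculum should be large enough to measure both layers. Should one come back negative, she should record that run's efficiency as undetermined.

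Her directly extracted spike provides the reference for overall recovery, which the split between layers cannot supply. As in any such comparison, recovery should come from loop water spiked just before concentration, so that cells lost to the pipe are not counted as processing losses. She is using one strain throughout, so no factor is being borrowed from another species.

The concentration procedure is sound as it stands, and she can compare the pipe materials using replicate runs.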